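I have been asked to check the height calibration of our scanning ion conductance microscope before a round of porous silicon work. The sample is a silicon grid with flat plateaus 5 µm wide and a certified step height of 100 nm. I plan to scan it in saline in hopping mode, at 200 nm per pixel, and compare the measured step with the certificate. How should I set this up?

I will use the ordinary vertical scan. The features that disappear at this pixel size are bare, sharp, upright porous silicon needles several micrometres tall, and for those I would tilt the pipette to about 33° above the substrate. My plateaus are 5 µm wide, so each offers about 25 pixels of flat surface directly beneath the pipette. Tilting would only add noise to a small height difference. I will level the image on the grid floor, leave out the edge pixels, and compare the mean plateau height with the certified 100 nm.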